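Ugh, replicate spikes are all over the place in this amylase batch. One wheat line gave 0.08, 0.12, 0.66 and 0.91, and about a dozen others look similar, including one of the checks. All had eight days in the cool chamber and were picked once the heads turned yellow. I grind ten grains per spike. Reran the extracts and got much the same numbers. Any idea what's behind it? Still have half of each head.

My best bet is that the spikes entered the cool chamber at different grain stages. The sensitive window for late-maturity amylase is short, usually around 25 to 30 days after anthesis, so tillers flowering a few days apart can respond very differently. Your reruns largely clear the plate assay. Ten grains is also a small sample, as one or two very active grains can lift the whole reading.

Check any flowering dates and chamber positions against the results first. Then take the remaining halves of a few high and low heads, including the check, and inspect them for green or sprouted grains. Cut about ten grains per head crosswise and assay each germ and brush end separately.

If high heads stay high, with similar activity at both ends, uneven induction is likeliest. Occasional hot grains in both high and low heads suggest sampling. Activity concentrated at the germ end points to sprouting, so keep heads drier. If only greenish grains are high, suspect leftover pericarp amylase from early picking, though a high-pI ELISA wouldn't detect that.

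Next time, tag each spike at anthesis, chill at a matched age, harvest fully ripe and grind 20 to 30 grains from each of six to eight spikes. For now, treat the mixed lines as possibly susceptible, since their low spikes may simply have escaped induction.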